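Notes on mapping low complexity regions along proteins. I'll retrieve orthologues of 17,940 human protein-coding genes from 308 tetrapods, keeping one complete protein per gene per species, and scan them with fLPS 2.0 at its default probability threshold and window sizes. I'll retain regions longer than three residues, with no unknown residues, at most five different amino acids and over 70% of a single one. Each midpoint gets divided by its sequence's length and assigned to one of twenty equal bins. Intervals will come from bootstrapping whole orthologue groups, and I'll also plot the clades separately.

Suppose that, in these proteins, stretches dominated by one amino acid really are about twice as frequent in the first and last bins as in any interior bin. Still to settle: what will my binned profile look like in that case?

Consider a glutamine run as it passes through the analysis. Its sequence stays fixed, and fLPS scores it by how improbable its composition is, then refines its boundaries. A run near a terminus can still fall within a scanning window and faces essentially the same test as one in the middle. The default settings will miss some short or weak tracts, and the purity filter will reject some that have been merged into longer, mixed regions. These choices affect the total, but flattening a twofold enrichment would require terminal tracts to be recovered at half the interior rate. Nothing here suggests such a difference, particularly with complete proteins.

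The run is then reduced to its midpoint, which cannot lie closer to an end than half the run's length. In a 500-residue protein, each bin spans 25 residues, so a ten-residue run is excluded from roughly a fifth of the positions in a terminal bin. This can soften the peaks relative to residue coverage, especially for long tracts in short proteins. It cannot create them, and it needs no correction if the stated frequency already refers to where tracts are centred.

The profile should therefore be U-shaped, with the first and last bins about twice as high as a fairly flat interior. As a rough guide, each end bin would hold 9% of regions and each of the other eighteen 4.5%. Bootstrapping whole orthologue groups appropriately accounts for repeated copies across species, and clades sharing the enrichment should show the same shape.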